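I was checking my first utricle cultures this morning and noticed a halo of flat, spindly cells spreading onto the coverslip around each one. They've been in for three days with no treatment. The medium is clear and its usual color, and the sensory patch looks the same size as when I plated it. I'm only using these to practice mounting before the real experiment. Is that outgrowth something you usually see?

Yes, that outgrowth is normal in attached utricle cultures. The cells are mostly fibroblast-like cells migrating from the stroma beneath the epithelium. With clear medium and an unchanged sensory patch, there's nothing to fix, so go ahead with your mounting practice.

The halo helps anchor the tissue, so it's easiest to process each utricle on its coverslip:

1. Fix in 4% paraformaldehyde for 20 to 30 minutes, then rinse gently with PBS.
2. Stain with phalloidin if you want to see how well the bundles survive your handling.
3. Invert onto a drop of mountant, using a spacer to avoid crushing the bundles.

If you'd rather lift them off, cut around the halo with a fine needle first so that the epithelium doesn't tear.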